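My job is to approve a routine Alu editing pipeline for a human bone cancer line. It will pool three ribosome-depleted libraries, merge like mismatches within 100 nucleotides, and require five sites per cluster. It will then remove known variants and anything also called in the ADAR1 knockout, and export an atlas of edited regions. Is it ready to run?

The subtraction makes me pause. It assigns an origin to a signal just because that signal outlasts the loss of one source. But where two processes give indistinguishable output, whatever the forgotten one makes gets booked under the wrong heading. I remember this from bacteria engineered to put phosphoserine at a stop codon: in some strains ordinary amino acids fill the position too, and the resulting protein gets counted as success.

My error would run the other way, with good product counted as junk. ADAR2 remains in the knockout, and our libraries capture the introns where it edits. One surviving call would erase a whole cluster, leaving the atlas too small and skewed towards untranslated regions.

I won't approve it yet. Losing ADAR1 doesn't make cells editing-free, since ADAR2 can keep up nearly half the cluster signal across most edited transcripts. The literature is mixed, so I'll check that in our line. We need an ADAR1/ADAR2 double knockout, with E = G/(A+G) recounted over the same regions. I'll replace the subtraction with a rule accepting clusters when 1 − E(double)/E(wild type) reaches 0.85. The single knockout will only annotate ADAR1 dependence.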